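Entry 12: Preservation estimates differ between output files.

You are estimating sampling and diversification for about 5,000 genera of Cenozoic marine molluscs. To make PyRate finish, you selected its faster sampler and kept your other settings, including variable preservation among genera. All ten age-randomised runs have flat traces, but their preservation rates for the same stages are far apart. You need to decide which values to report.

Report none yet, and do not average them. Gibbs sampling combined with Gamma heterogeneity (-mG) can leave chains stuck in different regions, each looking converged. Pooling would disguise this as age uncertainty.

Remove -mG and repeat the Gibbs runs until all effective sample sizes pass 200, then compare rates across replicates in every stage. If large differences persist, run independent chains on one set of ages to separate poor mixing from dating effects. Without -mG, estimates should closely match Metropolis-Hastings, which you can verify on a subset. Disclose that preservation differences among genera are now unmodelled.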